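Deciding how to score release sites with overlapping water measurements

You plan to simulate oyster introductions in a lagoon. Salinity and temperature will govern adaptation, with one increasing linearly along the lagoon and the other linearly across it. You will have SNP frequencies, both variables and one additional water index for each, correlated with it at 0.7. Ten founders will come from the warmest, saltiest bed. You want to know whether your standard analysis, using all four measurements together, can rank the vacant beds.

Check the shape of the landscape first. Geometric genomic offset loses predictive power when drivers and their proxies share one fit in patchy or mountain-like simulations. Those cases call for a model per variable.

This lagoon has simple linear gradients. Both drivers are included, the proxy correlations stay under about 0.8, and the donor bed is environmentally extreme. Under such simulated conditions, joint fitting gives good establishment predictions and beats plain environmental distance. The two extra indices are therefore no reason to change the analysis.

To run it, retain all SNPs exceeding 1% minor allele frequency in Y, and place the four standardized measurements in X. Choose K from the genetic principal components, then obtain B in LEA with `lfmm2(Y, X, K=K, effect.sizes=TRUE)@B`. Express each vacant bed's differences from the donor as a vector d, scaled like X. Its offset is dᵀBᵀBd divided by the number of SNPs.

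Keep the standard joint fit, and stock the beds in order of increasing offset.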